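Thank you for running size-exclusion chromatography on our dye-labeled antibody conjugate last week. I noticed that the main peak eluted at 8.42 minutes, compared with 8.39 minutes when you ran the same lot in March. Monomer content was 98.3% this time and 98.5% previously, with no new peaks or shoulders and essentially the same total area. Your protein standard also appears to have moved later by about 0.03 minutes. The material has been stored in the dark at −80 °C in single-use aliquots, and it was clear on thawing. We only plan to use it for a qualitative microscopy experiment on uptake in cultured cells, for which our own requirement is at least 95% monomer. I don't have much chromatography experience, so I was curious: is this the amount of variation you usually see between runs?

Yes, that is normal variation between runs. A shift of 0.03 minutes is only about two seconds, and because the standard moved by the same amount, it reflects a small difference in the column or instrument rather than your conjugate.

The 0.2 percentage point difference in monomer is also routine, and can come simply from where the software draws the baseline. With no new peaks and the same total area, there is no sign of deterioration.

At 98.3% monomer, you are comfortably above your requirement, so go ahead with the microscopy and keep storing the aliquots as you have been.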